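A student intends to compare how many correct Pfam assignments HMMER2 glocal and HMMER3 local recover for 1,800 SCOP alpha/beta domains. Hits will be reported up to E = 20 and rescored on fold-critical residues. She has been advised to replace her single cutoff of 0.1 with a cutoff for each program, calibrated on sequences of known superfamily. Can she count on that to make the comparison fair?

Yes. Separate calibration holds both programs to the error target she chooses, which 0.1 does not. HMMER3's rescored wrong hits look more significant, and it needs a cutoff some 100 to 1,000 times stricter to pass the same fraction of them.

Matching fractions does not also match counts. Cutoffs of 3.5e-4 for HMMER2 and 1e-6 for HMMER3, one possible place to start, each pass about a tenth of the wrong hits reported at her limit, yet HMMER2 still contributes about three times as many. To compare recovery at an equal burden of errors, she should fix the number of wrong hits per query.

She should put a few hundred of her domains through both searches and the rescoring. After listing every Pfam model for each superfamily, she marks hits outside that list as wrong and reviews the strongest for real homology. At each trial cutoff she notes the wrong fraction passing, wrong hits per query and right hits lost. She then compares correct assignments at the two cutoffs that meet her per-query target.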